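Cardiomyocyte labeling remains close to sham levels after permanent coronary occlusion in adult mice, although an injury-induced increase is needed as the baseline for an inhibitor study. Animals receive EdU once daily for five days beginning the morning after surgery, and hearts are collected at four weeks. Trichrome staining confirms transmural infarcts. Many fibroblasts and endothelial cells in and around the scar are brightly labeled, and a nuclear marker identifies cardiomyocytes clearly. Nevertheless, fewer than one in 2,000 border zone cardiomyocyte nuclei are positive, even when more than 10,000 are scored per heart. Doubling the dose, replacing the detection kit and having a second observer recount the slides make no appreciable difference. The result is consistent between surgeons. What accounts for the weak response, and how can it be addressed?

You are most likely labeling too early. After permanent occlusion, adult cardiomyocyte DNA synthesis can stay near baseline for the first week, then rise roughly tenfold around days 12 to 15. EdU marks only cells replicating shortly after each dose, so you catch early nonmyocyte proliferation, and neither a higher dose nor a later harvest helps.

Inject 200 µg intraperitoneally daily on days 12 to 15, collect on day 17, and score border and infarct zones separately. Expect under 1% in the border even then. This timing applies to young adult male FVB/NJ mice and may differ in yours, so also pilot days 8 to 11 and 16 to 19. Depending on your aim, there are other options.

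1. If pulses yield too little, or the inhibitor might shift the peak, deliver EdU or BrdU by osmotic minipump for three to four weeks. Each injection labels for only an hour or two, so continuous delivery captures more events, although most will represent polyploidization or binucleation.
2. If the question concerns regenerative proliferation, switch to ligation at postnatal day 1. Pilot EdU at about 20 mg/kg subcutaneously on days 3, 5 and 7 after injury, collecting a few hours after the last dose. Include shams with and without inhibitor, since developmental cycling is substantial.
3. If adults are essential and labeling stays low, drive cycling with activated YAP or cyclin D2 overexpression, recognizing that you would be testing inhibition of that stimulus.

Before committing inhibitor animals, compare four or five injured hearts with matched shams in the chosen model, and power the study on variation between animals. If the groups barely separate, change the model or endpoint. Any claim about division will also need ploidy and nucleation measurements or clonal labeling.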